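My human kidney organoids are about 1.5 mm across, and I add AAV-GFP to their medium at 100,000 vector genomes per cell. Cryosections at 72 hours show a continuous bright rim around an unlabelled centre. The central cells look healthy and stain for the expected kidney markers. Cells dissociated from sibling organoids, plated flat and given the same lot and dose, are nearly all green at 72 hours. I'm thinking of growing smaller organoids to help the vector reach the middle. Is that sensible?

Yes, try smaller organoids. The capsid would be the first suspect if exposed cells were also poorly labelled. That commonly happens with AAV2 or AAV9 in human kidney cultures, and it calls for a comparison with AAV6. However, your vector labels nearly all the sibling cells when they are spread out, at the same dose and time. It can evidently enter these cells and express promptly. Together with the bright rim, that points to access.

Keep your vector and grow two or three smaller sizes alongside the current one. Count dissociated examples of each so that all receive 100,000 vector genomes per cell. Treat them in suspension, one per low-adhesion well, and include untreated controls.

Three days later, cut central sections and score GFP against distance from the surface. If access is limiting, the labelled layer should stay roughly as deep while the dark centre shrinks. Use LTL and PODXL staining to confirm that proximal tubules and podocytes still form and are labelled. Choose the largest size that stays healthy and gives the coverage you need.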